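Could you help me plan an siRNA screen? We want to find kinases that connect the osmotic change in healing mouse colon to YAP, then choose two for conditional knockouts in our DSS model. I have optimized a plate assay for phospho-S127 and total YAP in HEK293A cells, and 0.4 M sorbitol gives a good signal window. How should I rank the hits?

First, rebuild the assay around 0.1 M sorbitol for 20 minutes, matching the healing colon's rise of roughly 100 mOsm/kg. This should reduce YAP phosphorylation and increase target transcription. Doses from 0.2 M upward increase phosphorylation, so your current screen would select regulators of the opposite response. Because findings vary between laboratories, confirm the drop and CTGF induction in a pilot spanning 0 to 0.4 M. Then rank knockdowns by how completely they prevent that drop, each against its own unstressed control. Removing OXSR1 should block it, while depleting NLK should spare it.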